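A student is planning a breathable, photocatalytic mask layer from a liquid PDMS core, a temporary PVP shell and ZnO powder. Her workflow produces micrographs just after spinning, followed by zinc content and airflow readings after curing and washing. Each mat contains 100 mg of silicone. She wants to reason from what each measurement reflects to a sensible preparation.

Early micrographs reflect the shell, whereas final airflow depends on the silicone standing alone. Shell-borne ZnO meets uncured silicone, possibly disturbing its setting, so normal-looking fibers can become an airtight film. Residual zinc, however low, cannot exclude that earlier contact.

It follows that particles must come last. Cure particle-free fibers at 100 °C for 24 hours and rinse three times with ethanol. Immerse in ZnO in isopropanol, using volume = dose/concentration, such as 10 mg/(0.25 mg/mL) = 40 mL. Graft for two hours at 365 nm and 5 mW/cm², rinse, dry and verify airflow.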